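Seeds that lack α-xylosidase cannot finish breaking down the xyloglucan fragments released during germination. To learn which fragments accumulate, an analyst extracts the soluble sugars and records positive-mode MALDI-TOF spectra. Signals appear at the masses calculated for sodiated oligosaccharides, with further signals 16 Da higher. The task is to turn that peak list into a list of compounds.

The usual approach assigns each upper peak to a potassium adduct, but two different processes produce that spacing, and oxidation can be substantial in these seeds.

Start with a sugar of neutral mass M. Sodium attachment gives M + 22.989, and potassium attachment gives M + 38.963. If the sugar first gains oxygen, sodium attachment gives M + 38.984. The last two differ by 0.021 Da. Near m/z 1100, separating them takes a resolving power of 1100/0.021, or over 50,000, which is beyond routine MALDI-TOF.

Now remove the metal. Deprotonation gives M − 1.007 for the unmodified sugar and M + 14.988 for the oxidized one. A spacing caused by potassium vanishes, whereas a spacing caused by oxygen survives. It follows that you should run high-resolution negative-mode LC-MS and search for every expected ion together with a partner 15.995 Da higher.

Next, consider fragmentation. A 4-substituted reducing-end hexose sheds 120 Da by cross-ring cleavage. If the departing piece carries the extra oxygen, the loss becomes 120 + 16 = 136 Da. Therefore, fragment each heavier partner and look for that loss, leaving the assignment tentative when fragments are unusable.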